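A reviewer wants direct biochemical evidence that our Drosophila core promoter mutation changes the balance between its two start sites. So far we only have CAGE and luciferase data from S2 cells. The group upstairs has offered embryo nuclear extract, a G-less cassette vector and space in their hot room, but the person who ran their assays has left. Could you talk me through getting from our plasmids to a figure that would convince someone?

I'd use their extract on your existing luciferase plasmids and read the starts by primer extension. Skip the G-less cassette, since removing Gs around your starts could itself change the balance.

Prepare clean, supercoiled wild-type and mutant plasmids. Try 25 µl reactions with 100 ng DNA, 20 mM HEPES pH 7.6, about 50 mM KCl including the extract's salt, 6 mM magnesium chloride, 1 mM DTT, RNase inhibitor and 50 to 100 µg extract. Preincubate for 30 minutes at 25°C, add 0.5 mM of each NTP and transcribe for 30 minutes. Titrate the extract on a strong promoter first, since it may have deteriorated.

Digest with proteinase K, phenol extract and precipitate. Once you have hot room training, extend a phosphorus-32 end-labelled primer annealing 70 to 100 bases downstream. Resolve on an 8% urea gel beside a sequencing ladder from the same primer.

The figure should show wild type, mutant, no template and an alpha-amanitin control (about 4 µg/ml) to establish Pol II dependence. Alongside, plot each start's share of the signal from three independent experiments against your CAGE proportions.

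If the strong promoter fails, try fresh extract. If only yours is faint, titrate template and pool reactions.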